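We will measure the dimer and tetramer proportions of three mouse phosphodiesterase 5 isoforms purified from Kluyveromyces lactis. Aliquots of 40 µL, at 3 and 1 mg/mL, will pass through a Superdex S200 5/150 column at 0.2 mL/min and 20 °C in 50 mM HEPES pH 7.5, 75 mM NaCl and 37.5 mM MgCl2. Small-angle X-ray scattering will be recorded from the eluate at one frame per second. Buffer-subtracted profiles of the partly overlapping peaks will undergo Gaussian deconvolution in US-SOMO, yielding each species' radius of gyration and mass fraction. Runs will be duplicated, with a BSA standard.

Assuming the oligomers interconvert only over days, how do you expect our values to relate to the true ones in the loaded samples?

My first thought is whether the column changes the mixture it is measuring. The bed is about 3 mL, so at 0.2 mL/min a run takes roughly 15 minutes. The sample is diluted severalfold on the way, but with exchange taking days, only around a percent or less could convert. Dimers and tetramers will travel as effectively independent species.

Next I wonder how much the answer depends on the deconvolution. Dimers of roughly 200 kDa and tetramers of roughly 400 kDa will overlap on this short column, and a different peak shape or program could divide the overlap differently. But the fit is well constrained: each species has a shared elution position and width across many scattering angles, the two differ substantially in size, and the outer flanks are enriched in single species. I would roughly expect a few percent variation in radius of gyration and several percentage points in the fractions. To change the picture, the peaks would have to be nearly merged or badly tailed, or one species very scarce, and nothing here suggests that. Fit residuals and the radius of gyration across the peaks would show it.

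I also consider that a tetramer scatters twice as strongly at zero angle per unit mass, so raw scattering areas would overstate it. The ordinary conversion to mass fractions accounts for this, using a concentration trace or dividing each forward-scattering area by molecular mass, so I see no inherent bias there.

I expect the radii of gyration and mass fractions to match those in the loaded samples within ordinary fitting error, with the least precision for the minor species at 1 mg/mL. If the 1 mg/mL aliquot is freshly diluted from the same stock, it should give the same proportions as the 3 mg/mL one, because it will not have had time to re-equilibrate.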